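Dear student,

To measure how much peptide bacteria release, people acidify the broth, clarify it and run chromatography. With leaky strains in stirred reactors, this can miss almost everything, probably because membrane vesicles enclose the product. Added free peptide is recovered normally. In general, success with a free substance says little about recovering it from an enclosure.

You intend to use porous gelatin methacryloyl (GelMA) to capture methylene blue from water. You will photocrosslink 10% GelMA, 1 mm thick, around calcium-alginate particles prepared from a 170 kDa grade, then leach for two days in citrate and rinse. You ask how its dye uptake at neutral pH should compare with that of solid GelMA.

Your wash is also an extraction from an enclosure, and a wall can keep large molecules in however soluble they are. The GelMA corresponds to the vesicle, the alginate to the peptide, and a loose particle dissolving in citrate to the reassuring control. If alginate remains, its negative charges should bind this positive dye. Uptake may then look impressive, and you would wrongly attribute all the gain to pores.

Vesicles can be broken with detergent, but your gel must stay whole. Citrate only takes away calcium, and the long chains can stay behind, probably snagged in the network. So stir your alginate at 20 mg/mL and 80 °C for three days, which brings it to about 16 kDa. Dialyse in 3.5 kDa tubing, make the particles, and leach the discs in 55 mM citrate in phosphate-buffered saline at 37 °C for 48 hours. Laboratories disagree about this effect, so compare fluorescein-labelled heated and unheated alginate, and measure uptake only once the disc centres are clear.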